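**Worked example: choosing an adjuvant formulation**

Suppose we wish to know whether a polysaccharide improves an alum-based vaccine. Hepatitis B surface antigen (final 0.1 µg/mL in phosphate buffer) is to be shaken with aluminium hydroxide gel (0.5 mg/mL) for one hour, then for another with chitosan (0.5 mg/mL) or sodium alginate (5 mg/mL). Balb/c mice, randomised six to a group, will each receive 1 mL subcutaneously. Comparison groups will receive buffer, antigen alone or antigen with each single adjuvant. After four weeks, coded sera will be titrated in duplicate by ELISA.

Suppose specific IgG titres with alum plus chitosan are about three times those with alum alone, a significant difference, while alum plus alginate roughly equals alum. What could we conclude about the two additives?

Let's start with what each mouse gets: 0.1 µg of antigen and 500 µg of alum. Could phosphate or negatively charged alginate compete for the alum surface and release antigen? Some competition is plausible, but alum is in vast excess, and this antigen binds tightly through its phospholipids and is adsorbed before the polymer arrives. Phosphate is also common to all groups. Even if alginate released some antigen, that would be part of how this formulation performs.

Next we ask whether chitosan simply works by itself. It might, and our chitosan-only group will tell us. If that group matches the combination, alum may be contributing little. If the combination beats both single adjuvants, both contribute, although that alone doesn't establish synergy.

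We also have a tenfold difference in polymer dose. That prevents us from ranking their intrinsic potencies, but each recipe is still fairly compared with alum.

So we can conclude that adding chitosan at 0.5 mg/mL improves the four-week IgG response about threefold, while alginate at 5 mg/mL gives no detectable improvement, though a small benefit could be missed. We would take alum plus chitosan forward.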